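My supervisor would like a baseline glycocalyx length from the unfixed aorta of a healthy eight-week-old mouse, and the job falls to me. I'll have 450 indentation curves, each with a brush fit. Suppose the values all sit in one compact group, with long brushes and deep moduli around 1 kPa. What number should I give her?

Averaging would mislead me if the vessel had a sizeable share of glycocalyx-depleted patches. They would show up as a second group, short and several times stiffer, on a log plot of modulus against length, and they would drag my mean length down. My values form just one long, soft group, which fits a young, healthy aorta that is almost fully covered. There are too few depleted sites to matter and nothing to separate. I'll pool all technically sound fits and give her the mean length with its spread.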